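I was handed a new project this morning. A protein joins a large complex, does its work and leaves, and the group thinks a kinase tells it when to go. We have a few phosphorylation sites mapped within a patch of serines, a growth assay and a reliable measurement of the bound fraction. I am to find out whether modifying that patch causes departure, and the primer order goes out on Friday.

What would I learn if replacing every serine changed nothing? Phosphorylation might be irrelevant, or I might have weakened binding until the protein no longer needed it. A smaller change could preserve the grip and leave the protein stuck. Friday's order therefore needs alanine substitutions at the likeliest kinase targets, at overlapping pairs among them, and across the whole patch. I will assay everything together against wild type and chase the highest bound fraction. The precedent is only one protein, its mechanism unproven, so I will test binding strength with salt washes.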